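Can a predictor get worse when given the same information twice? One that folds pairs of RNA sequences can. Trained on diverged relatives, it predicts surplus base pairs when handed two identical copies, probably because it has learned to read conservation as pairing. In general, a calibrated rule goes on assuming the conditions of its calibration after they have changed.

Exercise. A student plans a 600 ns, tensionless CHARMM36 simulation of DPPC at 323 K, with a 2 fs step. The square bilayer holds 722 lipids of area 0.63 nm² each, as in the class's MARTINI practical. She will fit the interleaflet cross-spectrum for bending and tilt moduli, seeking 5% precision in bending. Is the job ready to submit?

Solution. The lipid count is the calibrated rule here, and changing force field is like changing the kind of sequence pair. The count assumes that leaflets stay coupled up to MARTINI's decoupling wavevector, qd ≈ 1.1 nm⁻¹.

The box side is L = √(722 × 0.63/2) ≈ 15.1 nm. Its wavevectors, (2π/L)√(i² + j²), begin at 0.42, 0.59, 0.83 and 0.93 nm⁻¹. All four lie below MARTINI's fitting limit of 0.9qd. For CHARMM36, however, qd is known to be 0.82 nm⁻¹, making the limit 0.74. She would have half the points she expects, and no unique fit.

The job is not ready, because earlier decoupling makes the MARTINI box too small. She must fit qd as well as both moduli, which calls for more than three magnitudes. With 1,800 lipids she gets 0.26, 0.37, 0.53 and 0.59 nm⁻¹. She should also lengthen the run substantially, since even that box leaves roughly 7% uncertainty at about her planned duration.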